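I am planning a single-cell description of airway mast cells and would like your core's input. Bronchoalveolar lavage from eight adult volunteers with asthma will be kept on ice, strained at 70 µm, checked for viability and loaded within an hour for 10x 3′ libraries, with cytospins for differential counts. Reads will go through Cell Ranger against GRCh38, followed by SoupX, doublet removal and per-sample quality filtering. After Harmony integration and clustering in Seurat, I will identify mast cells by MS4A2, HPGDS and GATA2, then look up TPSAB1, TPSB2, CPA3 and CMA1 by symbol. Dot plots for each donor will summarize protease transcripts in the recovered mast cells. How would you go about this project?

A mast cell washed from the airway experiences saline, suction, chilling and straining before lysis. Some degranulation is possible, but this releases stored protein and should largely spare the transcripts. An hour on ice without enzymatic digestion allows little new transcription. Eosinophils and neutrophils may release RNases, although cold, prompt handling limits that risk too.

The cell then competes for a droplet with far more numerous macrophages and lymphocytes. As a rough estimate, mast cells make up 0.05 to 0.5 percent of asthmatic lavage cells, so 8,000 recovered cells might include only four to forty. Their modest RNA content also puts them at risk from filters tuned to macrophages. Integration can help identify them, but cannot make a donor's dot reliable when it represents five cells. Sorting would raise the yield at the cost of delay and handling, which is hard to justify before their abundance is known.

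After lysis, each transcript is recognized only through a short read near its 3′ end. CPA3 and CMA1 are distinctive enough, but TPSAB1 and TPSB2 are nearly identical. Cell Ranger normally leaves reads that fit both genes equally well out of the counts. Donors also differ in alpha and beta tryptase alleles and copy number, so the surviving counts partly reflect resemblance to the reference. Abundant tryptase could therefore look scarce or falsely donor-specific, and SoupX cannot repair this. Identification by MS4A2, HPGDS and GATA2 is unaffected.

I would keep the collection protocol and make two changes. First, recount the tryptase reads from the alignments, including those shared between the two genes, and report one combined TPSAB1/TPSB2 value with each cell's UMIs counted once. Second, tally mast cells per donor before and after filtering, showing individual cells where fewer than roughly twenty remain. I am fairly confident that separate tryptase counts risk misleading you, and less sure how limiting cell numbers will be.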